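Stem cell biologists naturally assume that cells bearing both pancreatic progenitor markers will go on to make insulin. Some such cultures yield very few insulin-making cells, possibly because their patterning has shifted towards intestine. Looking right at one stage does not establish success at the next.

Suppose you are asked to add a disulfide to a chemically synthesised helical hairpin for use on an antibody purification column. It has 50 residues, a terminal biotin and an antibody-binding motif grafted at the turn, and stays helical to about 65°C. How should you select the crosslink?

Helicity is an early credential, like the progenitor markers, and can persist while a more exacting requirement goes unmet. Here that requirement is binding geometry, so trusting the spectrum could overrate the hairpin and hide an improvement.

In stable grafted bundles, a remote scaffold disulfide can raise affinity over tenfold and surpass those near the motif, probably by realigning helices. The evidence is slight, and for hairpins this is only a suspicion. Test it as follows.

1. Find interhelical pairs with Cβ separations of 3.5–4.5 Å, sparing antibody contacts.
2. Make variants bridged near the turn, midway, and at the far ends of the helices.
3. Exclude disulfide-linked dimers.
4. Titrate each beside the parent, assuming none is neutral, and select on binding.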